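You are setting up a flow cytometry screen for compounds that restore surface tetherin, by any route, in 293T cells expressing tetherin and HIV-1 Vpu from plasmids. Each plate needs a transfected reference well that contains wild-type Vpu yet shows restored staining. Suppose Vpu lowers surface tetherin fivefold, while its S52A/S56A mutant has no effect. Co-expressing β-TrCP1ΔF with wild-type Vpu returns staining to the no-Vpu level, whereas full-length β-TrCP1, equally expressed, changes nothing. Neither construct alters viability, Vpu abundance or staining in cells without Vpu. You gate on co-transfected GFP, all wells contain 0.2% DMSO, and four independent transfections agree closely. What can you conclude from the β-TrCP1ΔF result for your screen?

The reference well has to contain working Vpu and still stain brightly, so I need to know where the recovered signal comes from. The plasmids enter the cells first, and an extra construct could dilute Vpu expression or change which cells survive into the GFP gate. But Vpu abundance and viability are unchanged, and equally expressed full-length β-TrCP1 imposes a similar burden without rescuing anything. A transfection artefact looks unlikely.

Tetherin is then made and delivered to the surface. Because ΔF can interfere with the turnover of other β-TrCP substrates, it might raise tetherin production or delivery regardless of Vpu. That should also brighten cells lacking Vpu, and it doesn't. The same comparison argues against extra nonspecific antibody binding.

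Next, Vpu binds tetherin and recruits β-TrCP through its phosphorylated serines. Without an F-box, β-TrCP should still bind Vpu but fail to bring in the rest of the ubiquitin ligase. Dominant-negative competition therefore fits the rescue, and the inactive S52A/S56A mutant points the same way. Tetherin spared from degradation could still be held inside the cell, which would make for a weak reference. Here, though, staining returns to the no-Vpu level, so any remaining retention is too small to spoil the readout.

I can't tell from surface staining whether degradation or trafficking has been corrected, or which endogenous β-TrCP paralogue is being displaced. Neither matters for a screen that accepts restoration by any route, since hits need not share the reference's mechanism. At the cytometer, the wells are matched for DMSO and gating, and a fivefold window that holds across four transfections is unlikely to be luck.

I conclude that wild-type Vpu plus β-TrCP1ΔF is a suitable positive reference, and I would put it on every plate and proceed. My one precaution is to run it beside Vpu wells given vehicle alone, with total DNA matched, so that each plate has its own range for scoring rescue. I am confident in it as a control for restored staining, while the competition mechanism remains a well-supported interpretation that the screen does not depend on.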